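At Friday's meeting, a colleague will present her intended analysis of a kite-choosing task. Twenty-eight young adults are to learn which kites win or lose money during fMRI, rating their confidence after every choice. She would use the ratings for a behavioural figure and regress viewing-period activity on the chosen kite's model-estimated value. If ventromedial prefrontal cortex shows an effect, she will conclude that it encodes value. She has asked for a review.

Move the confidence ratings into the same regression as value. Z-score both within participant and run, across gains and losses, and let them modulate kite viewing with orthogonalisation off.

The two rise together, and in young adults learning from monetary gains and losses, ratings predict this region's activity better. Her proposed effect could therefore appear without value contributing anything beyond confidence. Its disappearance in the joint model would not disprove value coding, however. Approve a claim of value beyond rated confidence only if the value coefficient remains significant there.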